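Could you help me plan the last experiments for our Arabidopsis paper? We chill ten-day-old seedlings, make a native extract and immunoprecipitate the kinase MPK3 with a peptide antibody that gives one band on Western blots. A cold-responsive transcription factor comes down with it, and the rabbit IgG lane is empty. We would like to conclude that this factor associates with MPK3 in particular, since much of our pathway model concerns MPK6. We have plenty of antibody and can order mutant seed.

Order an mpk3 null line, because your key experiment is the same pulldown from plants without MPK3. Your single band shows selectivity for denatured protein. In native extract, the antibody might also capture the closely related MPK6 and its partners, and the IgG lane would still be empty.

1. Compare the immunizing peptide with the corresponding regions of MPK6 and other MPKs. Obtain a selective blotting antibody for each plausible cross-reactor.
2. Grow and chill wild-type and null seedlings together. Confirm that the mutant makes no MPK3, since residual protein in a knockdown or leaky allele would blur the answer.
3. Run anti-MPK3 and IgG pulldowns from both, with identical amounts of extract and antibody and identical washes.
4. Probe every input, IgG and pulldown lane for the factor, MPK3 and MPK6, using duplicate membranes if bands overlap. Include any suspected relative that is invisible in the input, because precipitation can concentrate it.
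5. Compare MPK6 between the inputs. If it rises in the mutant, that pulldown may exaggerate the capture occurring in normal plants.

If MPK6 and the factor remain in the mutant input but are absent from its pulldown, recovery of the factor depends on MPK3. If both stay above IgG, the antibody cross-reacts, and MPK6 may be carrying the factor. MPK3 could still associate with it, but you should describe the kinase as unresolved.

In that case, switch to an antibody that passes the mutant test, or pull down each tagged kinase separately at comparable expression. Also precipitate the factor and blot for both kinases, especially if you want to claim a preference. None of these experiments establishes direct binding.

There is little evidence on how often antibodies fail in this way, so let the mutant tell you about yours.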